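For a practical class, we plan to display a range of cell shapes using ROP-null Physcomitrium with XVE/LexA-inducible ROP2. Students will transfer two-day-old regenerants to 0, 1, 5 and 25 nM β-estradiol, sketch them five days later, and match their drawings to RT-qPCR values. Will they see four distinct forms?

Your display assumes that the chosen inputs fall on the rising part of a response. If that part is narrow and lies elsewhere, different treatments give the same outcome. Your students could see just round cells and ordinary filaments, and leave believing that ROP acts as a simple switch.

Although nobody knows why, the full gradation can occur below 1 nM, with twofold steps giving visibly different plants. Rehearse with 0, 0.02, 0.07, 0.2, 0.4, 0.6, 0.9 and 5 nM. Some lines are much less responsive, so also try 1 µM before deciding that yours has peaked or failed. If expression or rescue improves, test doses between 1 nM and 1 µM. Then select the four class plates by appearance, since RT-qPCR may not tell the low doses apart and even well-rescued plants may have less transcript than the wild-type family total.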